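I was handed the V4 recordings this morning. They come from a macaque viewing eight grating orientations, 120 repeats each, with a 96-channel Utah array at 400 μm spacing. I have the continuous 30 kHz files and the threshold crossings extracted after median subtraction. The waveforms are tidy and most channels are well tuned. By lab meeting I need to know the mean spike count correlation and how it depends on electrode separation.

What catches my eye is that only the median was removed before thresholding. That handles the array-wide signal but leaves background shared by patches of electrodes. Even 400 μm apart, channels can be pushed over threshold together, and neither tidy waveforms, tuning nor a falloff with distance would tell me. With Poisson-like counts and a fraction c of shared artifacts, r_observed ≈ c + (1 − c)r_true. A tenth of the events could turn 0.10 into 0.19.

First I will measure each pair's fraction of crossings within ±0.5 ms. Chance is about the partner's rate times 1 ms. If the excess is widespread, dropping a few channels won't help, and I need to detect again on whitened voltage.

1. I high-pass at 300 Hz with a third-order Butterworth, forward and backward, remove dead channels and subtract the across-channel median to get X.
2. I decompose the channel covariance as C = EΛEᵀ and form the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize near-zero eigenvalues.
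3. I mark events beyond 3σ in WX.
4. I re-estimate C from X without those events, so that it describes background alone, then recompute W and apply it to all of X.
5. I detect negative crossings, starting at 6σ of the whitened background, align them to their minima and inspect the waveforms.
6. I reject deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Then I will plot coincidences and correlations against distance for both versions. The excess should mostly disappear while rates and waveforms survive. If rates drop, I must match them, since losing spikes also lowers correlations. Support for this remedy is limited and qualitative, so my own comparison has to establish the inflation. At the meeting I should add that multiunit pooling and drift can still raise the values, and that whitening could distort real submillisecond synchrony.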